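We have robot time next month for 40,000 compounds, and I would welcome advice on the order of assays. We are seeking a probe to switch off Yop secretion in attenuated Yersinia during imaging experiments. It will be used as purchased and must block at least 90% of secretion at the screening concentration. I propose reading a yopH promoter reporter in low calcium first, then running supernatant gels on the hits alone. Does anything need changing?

Your order of assays is sound. A promoter screen loses useful compounds when the goal includes those that reduce secretion by only 30–50%, because the feedback that lowers transcription seems to engage at around 70% or above. Your probe must block at least 90%, so qualifying compounds should lower the signal, and you would discard the weaker ones anyway. There is no need to measure secretion across the library.

Put vehicle and secretion-null controls on each plate. Include a known strong inhibitor in the pilot, which also checks the approximate feedback threshold in your hands. Normalize to cell density, choose a cutoff from control variation, and retest the hits. Remove compounds that impair growth or interfere with the reporter itself.

Run your gels on the survivors, looking at both effectors and translocators, and keep those meeting the 90% requirement. To learn whether a candidate acts on expression, repeat the reporter assay at 37 °C in high calcium alongside an lcrF deletion. Finally, confirm activity and lack of toxicity under your imaging conditions.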